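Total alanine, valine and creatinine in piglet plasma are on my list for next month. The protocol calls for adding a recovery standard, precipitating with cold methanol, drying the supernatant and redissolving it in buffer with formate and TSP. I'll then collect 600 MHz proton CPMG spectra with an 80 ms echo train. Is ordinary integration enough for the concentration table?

CPMG peaks grow wider and lose area when metabolites interact with protein in the tube, which is why intact plasma needs a correction based on excess linewidth. Without one, some values can fall short by half.

My samples, however, will go through methanol first. That disrupts binding and removes the protein, while the recovery standard accounts for handling losses. All three analytes are nonvolatile and will survive drying, so their peaks will already reflect totals. I'll integrate normally, adjust for recovery and dilution, and enter those numbers in the table.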